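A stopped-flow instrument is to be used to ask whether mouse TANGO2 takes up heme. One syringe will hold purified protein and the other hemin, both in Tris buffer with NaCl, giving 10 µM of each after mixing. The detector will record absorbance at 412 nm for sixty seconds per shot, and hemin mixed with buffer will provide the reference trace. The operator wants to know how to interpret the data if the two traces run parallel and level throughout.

The control-subtracted signal is proportional to the absorbing complex formed so far. A level minute therefore excludes neither binding completed during mixing nor binding hours later. Shewanella oneidensis HtpA needs over four hours to show this peak without reductant, and 5 mM dithiothreitol makes it earlier and larger. Should the mouse protein prove similar, every shot could miss it.

Move to cuvettes, with and without 5 mM dithiothreitol. Scan 300–600 nm immediately, at 30 minutes, and hourly for six hours. Subtract equally aged, buffer-corrected hemin-only and protein-only spectra, and judge binding from those differences.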